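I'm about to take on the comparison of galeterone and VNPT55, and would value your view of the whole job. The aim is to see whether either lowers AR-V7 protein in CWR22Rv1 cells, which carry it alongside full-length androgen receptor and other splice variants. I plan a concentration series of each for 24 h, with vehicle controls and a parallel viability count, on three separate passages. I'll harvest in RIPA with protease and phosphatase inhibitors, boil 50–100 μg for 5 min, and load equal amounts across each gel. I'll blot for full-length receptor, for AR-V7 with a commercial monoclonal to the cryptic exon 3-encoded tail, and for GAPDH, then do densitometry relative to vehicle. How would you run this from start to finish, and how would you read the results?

Let's start with what our band represents. Other variants run near AR-V7, so could the antibody see them? They share its N-terminal region, but this monoclonal recognises the distinctive tail. Even AR-V9, whose transcript can contain cryptic exon 3, stops translation before that sequence. Another protein would have to supply much of the roughly 80 kDa signal to mislead us, which is unlikely. An AR-negative lysate or a one-off AR-V7 knockdown provides a simple check.

Next comes loading. At 50–100 μg, GAPDH can saturate and conceal modest loading differences, so we first run a lysate dilution series and confirm normalisation with a total-protein stain. Toxicity could also lower receptor levels, but our parallel counts will identify the affected doses.

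The plan is sound. We seed equally, treat subconfluent cells with roughly 1–20 μM of each compound in matched medium and DMSO, and harvest cold at 24 hours. We clear the lysates, assay protein, boil in reducing sample buffer and load equal amounts within the linear range, with vehicle on every gel. We quantify full-length receptor near 110 kDa and AR-V7 separately, normalising to loading and then to that passage's vehicle.

A reproducible, dose-dependent fall with viability largely preserved means the compound lowers AR-V7 protein, and we compare compounds by the concentration giving half loss. A fall only in full-length receptor means AR-V7 is spared, while loss only at lethal doses is inconclusive. Attributing any decrease to degradation would need mRNA and turnover measurements.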